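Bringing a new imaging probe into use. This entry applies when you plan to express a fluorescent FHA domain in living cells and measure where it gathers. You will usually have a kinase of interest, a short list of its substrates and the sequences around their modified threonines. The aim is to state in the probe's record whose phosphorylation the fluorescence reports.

1. Treat motif matches as clues. In pneumococcus, one substrate dominates, residues outside its motif contribute, and motif swaps weaken the signal without moving it to another protein.
2. Change each candidate's phosphoacceptor threonines to alanine in a separate strain, so that you test one substrate at a time.
3. Run an anti-phosphothreonine blot, because the other substrates must remain phosphorylated.
4. Image every mutant beside wild type. Losing a dominant site should erase most or all localized signal, while losing others changes little.
5. Record the site whose mutation removes the signal as the one the probe requires.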